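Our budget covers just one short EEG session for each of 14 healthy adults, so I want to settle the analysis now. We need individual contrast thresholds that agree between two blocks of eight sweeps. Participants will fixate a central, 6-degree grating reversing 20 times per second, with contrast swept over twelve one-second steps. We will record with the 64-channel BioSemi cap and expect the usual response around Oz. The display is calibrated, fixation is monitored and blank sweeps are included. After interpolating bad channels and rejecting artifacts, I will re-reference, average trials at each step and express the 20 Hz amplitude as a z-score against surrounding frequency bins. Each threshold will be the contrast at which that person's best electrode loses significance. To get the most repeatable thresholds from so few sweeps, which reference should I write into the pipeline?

With eight sweeps, you have only eight seconds of data per contrast in each block, so background noise near 20 Hz will largely decide where significance disappears. The best reference is the one that gives the most response relative to that noise, even if the response itself gets smaller.

The common average would be the customary choice for this cap, but it works best when noise is shared across the head. At 20 Hz, much of yours is likely to be regional, including posterior beta activity and the harmonic of alpha. Averaging all 64 channels leaves much of that at Oz. Cz or a frontal reference preserves a large response but adds its own activity, while the mastoids risk adding jaw and neck muscle noise. Calibration and fixation monitoring protect the stimulus, but cannot help with any of this.

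Your small central grating should drive a fairly compact patch near the occipital pole. Subtracting the surrounding scalp should therefore cancel more background than signal, and the cap has O1, O2, POz and Iz around Oz to support that. Local subtraction does weaken broad responses and emphasize individual electrode noise, particularly near the cap's edge. Your stimulus makes the first less worrying, and smoothing limits the second. Losing microvolts is no problem in itself, since your threshold depends on a z-score.

Choosing the best electrode could still undo the gain. Near threshold, the winner is partly whichever channel had favorable noise, and it may change between blocks. An interpolated channel is an especially poor candidate because it contains no independent local measurement.

I would write in a surface Laplacian, using a spherical spline current source density transform with fixed smoothing, applied to the waveforms before averaging and taking amplitudes. Choose each person's electrode once, from the uninterpolated channels among Oz, O1, O2 and POz, using only the highest contrast steps, and keep it for both blocks. Set the significance cutoff from identically processed blanks pooled across participants, since one-second steps provide few nearby bins and the z-scores will not be normally distributed. I am fairly confident this will improve repeatability over the common average for most participants, though perhaps not all fourteen.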